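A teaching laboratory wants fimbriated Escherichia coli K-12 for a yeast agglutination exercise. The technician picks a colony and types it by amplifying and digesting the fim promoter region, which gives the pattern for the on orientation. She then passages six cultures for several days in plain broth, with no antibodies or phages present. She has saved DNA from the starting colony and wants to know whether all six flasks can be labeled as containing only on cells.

The fim promoter inverts spontaneously, so a clone generates off cells even when nothing attacks the on cells.

Suppose a fraction r switches off each generation. With equal growth and negligible reversal, the fraction still on after g generations is (1 − r)^g. The off fraction is therefore 1 − (1 − r)^g, or about rg while it remains small. Selection appears nowhere in this expression, and removing it cannot preserve purity. Reducing g limits the opportunity to switch.

The formula cannot certify a flask, however, because rates depend on conditions, inversion is reversible and the two types may grow unequally.

PCR copies both orientations, so a mixed culture gives both digest patterns in one lane. Finding the on bands shows only that some on cells remain. Run each flask's undigested and digested products beside those of the starting colony. Once partial digestion is excluded, additional bands, or sizes totaling more than the amplicon, indicate a mixture.

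Type serial samples, choose the earliest harvest that supplies enough cells, and label each flask according to its own result.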